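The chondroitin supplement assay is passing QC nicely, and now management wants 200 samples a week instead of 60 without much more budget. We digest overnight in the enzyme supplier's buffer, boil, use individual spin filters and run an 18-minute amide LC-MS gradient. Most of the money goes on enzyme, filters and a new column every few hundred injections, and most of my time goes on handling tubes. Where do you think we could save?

I'd move to small digests in 96-well plates with a volatile buffer, which tackles enzyme, handling and column costs together. Supplier buffers often contain Tris and sodium salts, which pass through filters and may be shortening your column life.

Start with 10 µg of chondroitin in 50 µL of 50 mM ammonium acetate, pH 8, sealed overnight at 37 °C. Try 2, 5, 10 and 20 mU of chondroitinase ABC on your most difficult product, and use twice the lowest amount that gives full yield. Single-use enzyme aliquots will cut waste further.

Then try replacing boiling and filtering with precipitation. Add internal standard and three volumes of cold acetonitrile, spin the plate and transfer the supernatant by multichannel pipette. Check recovery of the disulfated disaccharides, which are likeliest to be lost. If recovery is poor, or gummies and softgels stay dirty, use a 10 kDa regenerated cellulose filter plate, prerinsed and blank-tested for PEG, which polyethersulfone and polypropylene filter plates can shed.

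Protect the column with a guard, 1 to 2 µL injections and a water-rich wash after each batch. Free calcium may shorten BEH Amide life, so if your buffer or products contain it, try excess EDTA after digestion, starting at 2.5 mM final. Check that signal holds and resolution lasts longer. I'd keep the gradient for now, since 200 runs take 60 hours, or about 75 with standards and QCs. Shorten it only if instrument time is tight and the 4- and 6-sulfated isomers stay resolved.

Before switching, run about 20 samples covering your formulations both ways against preset acceptance limits. Tell management that weighing and extraction will probably be the next bottleneck, though a bottle-top dispenser helps cheaply.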